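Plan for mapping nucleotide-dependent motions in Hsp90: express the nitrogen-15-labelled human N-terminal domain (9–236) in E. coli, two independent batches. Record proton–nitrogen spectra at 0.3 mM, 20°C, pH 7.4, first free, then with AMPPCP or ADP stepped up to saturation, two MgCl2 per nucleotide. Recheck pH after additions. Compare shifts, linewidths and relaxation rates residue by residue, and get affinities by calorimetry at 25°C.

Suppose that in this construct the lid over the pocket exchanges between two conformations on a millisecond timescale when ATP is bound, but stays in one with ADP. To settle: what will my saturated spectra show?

I'll begin with the timescale. A lid switching in about a millisecond exchanges at roughly a thousand per second. Amide shift differences of tens to a few hundred hertz correspond to hundreds to a couple of thousand radians per second, so many lid residues should fall near intermediate exchange, provided both conformations are appreciably populated.

My first question is whether AMPPCP will reproduce what ATP does. Replacing the bridging oxygen with methylene alters phosphate geometry and hydrogen bonding somewhat, and can change affinity. However, it retains the adenine, ribose and magnesium-binding triphosphate, including the gamma phosphate that distinguishes ATP from ADP. Saturation compensates for weaker binding. To erase the broadening, the analogue would have to nearly eliminate one lid conformation or shift the rate by well over tenfold. I think modest changes in rate and populations are much likelier.

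I also wonder whether nucleotide coming on and off could mimic lid motion. It can midway through the titration, but with a rough dissociation constant of 0.1 mM, 5 mM nucleotide leaves only about 2% of the protein free. Any remaining contribution would shrink with more nucleotide, whereas broadening from the bound lid would persist. The calorimetry and final titration points will distinguish these.

So I expect both saturated spectra to show a folded domain with shifted peaks around the pocket. With AMPPCP, peaks from the lid, roughly residues 110–140, and its neighbours should be selectively broadened and weakened, with some disappearing. Those still measurable should show raised transverse relaxation rates without a matching change in longitudinal rates. Resolved pairs would appear only where shift differences clearly exceed the exchange rate. With ADP, I expect single, sharper lid peaks with transverse relaxation close to that of the rest of the domain.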